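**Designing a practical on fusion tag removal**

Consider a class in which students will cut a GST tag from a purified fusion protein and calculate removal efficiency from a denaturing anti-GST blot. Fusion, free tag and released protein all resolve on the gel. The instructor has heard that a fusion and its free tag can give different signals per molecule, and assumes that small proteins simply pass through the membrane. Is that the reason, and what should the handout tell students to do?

The efficiency calculation compares two different molecules, fusion and free tag, through one antibody. Sharing an epitope does not guarantee equal detection. In purified junctophilin-2 digests, one antibody favors large forms while another favors small ones. The reason is less clear than the effect. Antibodies could bind certain forms better, and unequal amounts reaching or staying on the membrane could contribute, although membrane loss alone would hardly explain opposite preferences. The handout should offer both as hypotheses and let students discover whether GST is affected at all.

Have each pair run three dilutions of one partial digest on duplicate gels, staining one with Coomassie and blotting the other. They divide the stain intensities of tag and fusion by their sequence-calculated masses, then compare that tag-to-fusion ratio with the blot's.

If the ratios match, students calculate efficiency from the blot as tag/(tag + fusion). If they differ, have students report efficiency from the mass-corrected stain and use the blot only to follow each band across digestion times.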